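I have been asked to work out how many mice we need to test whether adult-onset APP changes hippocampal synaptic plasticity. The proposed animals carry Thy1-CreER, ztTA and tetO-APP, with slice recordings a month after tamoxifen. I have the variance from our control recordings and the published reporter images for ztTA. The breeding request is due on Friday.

First I should switch the converter to ROSA-LNL-tTA, which should give two to three times endogenous APP. With this driver and responder, ztTA may give no transgene at all, despite its stronger promoter and better reporter performance. No sample size rescues that. The evidence comes from a single laboratory, so before calculating power I will blot about four induced triples, using 6E10 and a positive lysate to establish presence. Then I will divide their Y188 APP/GAPDH ratios by the nontransgenic mean. A result of 1 leaves no overexpression to study.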